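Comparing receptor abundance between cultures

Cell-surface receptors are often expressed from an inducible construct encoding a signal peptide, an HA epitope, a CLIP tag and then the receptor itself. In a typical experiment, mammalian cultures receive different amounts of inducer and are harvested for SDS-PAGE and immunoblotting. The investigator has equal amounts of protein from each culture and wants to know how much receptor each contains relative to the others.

Probe these blots with an anti-SNAP antiserum that also recognizes CLIP. With this tag arrangement, anti-HA can miss the mature, N-glycosylated receptor even after denaturation. It may give a clean, inducible band that represents only a minor immature pool. If that pool's share changes with expression, even fold changes will be wrong.

1. Grow parental, uninduced and induced cells. Keep one additional culture in about 6 µM tunicamycin throughout induction to prevent N-glycosylation.
2. Lyse in buffer with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors. Heat cleared lysates in reducing sample buffer at 60–65 °C, without boiling.
3. Separate on a 4–12% Bis-Tris gel, transfer and probe with anti-SNAP/CLIP. Any co-expressed SNAP fusion will also appear, so check for overlap using cells expressing each construct alone.
4. Identify the bands on this blot. Receptor bands are absent from parental cells. The mature band is the slower one, which tunicamycin replaces with a faster, immature band.
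5. Subtract background and calculate total receptor = (mature + immature) / loading signal. Calculate mature / (mature + immature) as well to follow processing.
6. Confirm the trend by near-saturating radioligand binding to membranes, which measures binding-competent receptor, or with a cell-impermeant CLIP substrate, which measures surface receptor. Strong surface labeling with only an immature band suggests that the antibody is missing the mature form.

The evidence for this failure is qualitative and limited to one construct and one anti-HA reagent, so there is no correction factor. Direct masking by glycans is unproven, and removing them enzymatically may not restore detection. Other constructs or clones may behave well. Accept anti-HA only when it reproduces the anti-SNAP/CLIP band pattern on identical lysates.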